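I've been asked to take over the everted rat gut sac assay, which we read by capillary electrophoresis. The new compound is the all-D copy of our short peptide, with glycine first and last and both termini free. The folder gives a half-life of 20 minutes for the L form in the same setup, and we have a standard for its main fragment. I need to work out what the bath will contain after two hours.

First I'll set the expected half-life at just 40 minutes, double the L value. I can't assume stability, since glycine has no handedness and the mucosa can still nibble those ends beside D-residues. That gives 2^(−120/40), so I should plan on an eighth remaining. One fragment standard won't do either, as the biggest product may switch. I'll order versions missing the first glycine, the last, and both. Doubling is a tentative rule that hasn't held everywhere, so I'll test it on a few sacs, sampling through the first 80 minutes.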